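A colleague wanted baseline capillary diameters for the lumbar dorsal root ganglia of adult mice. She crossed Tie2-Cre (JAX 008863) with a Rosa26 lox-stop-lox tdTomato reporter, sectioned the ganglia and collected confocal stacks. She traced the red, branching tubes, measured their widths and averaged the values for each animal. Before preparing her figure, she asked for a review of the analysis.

Her analysis is appropriate. Reporter images of these ganglia become misleading when the driver is constitutive Cdh5-Cre (JAX 033055). That strain recombines nearly all lumbar dorsal root and nodose ganglion neurons along with endothelium, although it spares sympathetic stellate neurons. The probable cause is brief promoter activity in the embryo, which leaves a permanent excision. In such mice, neuronal cell bodies fluoresce, and their axons could be traced as fine vessels.

She used Tie2-Cre, which spares dorsal root ganglion neurons and is the driver one would choose to avoid that difficulty. There is no reason to add a neuronal survey or breed a second cross for this measurement. Tie2-Cre does label blood lineages, including macrophages, but tracing continuous tubes already leaves scattered cells out.

She should keep measuring widths perpendicular to each vessel's axis, apply the same edge criterion throughout and treat each mouse as one replicate. She can prepare the figure as planned, with the strain number given in the methods.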